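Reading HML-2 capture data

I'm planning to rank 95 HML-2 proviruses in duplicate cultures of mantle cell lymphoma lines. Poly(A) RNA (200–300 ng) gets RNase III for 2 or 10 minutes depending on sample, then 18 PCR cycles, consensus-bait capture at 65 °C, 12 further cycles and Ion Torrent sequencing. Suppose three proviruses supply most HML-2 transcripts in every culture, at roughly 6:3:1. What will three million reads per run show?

Two comparisons are involved here, one between cultures and one between proviruses within a library. Between cultures, the obvious extra difference is RNase III time. Ten minutes should give shorter fragments than two, changing yield and the fraction of reads that can be assigned uniquely. However, every provirus in a tube receives the same digestion, and each transcript contributes fragments from kilobases of related sequence, so local cleavage preferences largely average out. Reversing the ranking would take a locus-specific bias of about twofold between the first two, or threefold between the second and third. Digestion time is unlikely to produce that, and culture batch cannot be changing the true leaders, which are stipulated to be the same throughout.

Within a library, capture and amplification biases do not cancel exactly. A provirus further from the consensus may be recovered less efficiently, and duplicates would share that error. Long hybridisation baits nevertheless tolerate the several percent divergence typical of much of HML-2. Thirty PCR cycles add duplicates and unevenness, but the dominant transcripts should supply many different starting fragments. These effects are more likely to bend the ratio than to overturn it, with the greatest uncertainty among rare loci.

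Read assignment also differs by locus, since nearly identical young proviruses can share reads. This would matter if a leader had a very close relative, which nothing here establishes. Whole-genome alignment and inspection of locus-specific positions would reveal it.

Three million reads should be ample to show the same three proviruses dominating each culture, most likely in the same order, followed by a long tail of low counts. After allowing for mappable length, their shares of the three-locus total should be broadly near 60%, 30% and 10%. Those proportions will be approximate, and ordering within the tail will be unreliable.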